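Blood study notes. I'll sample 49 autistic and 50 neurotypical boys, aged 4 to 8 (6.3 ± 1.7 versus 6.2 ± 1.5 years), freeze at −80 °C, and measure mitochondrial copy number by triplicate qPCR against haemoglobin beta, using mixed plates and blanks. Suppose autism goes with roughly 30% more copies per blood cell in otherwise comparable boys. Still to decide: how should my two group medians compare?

I'm measuring mitochondrial DNA relative to a single-copy nuclear gene, so 30% more copies per cell should carry through as a 30% higher ratio, provided nothing else separates the groups.

Age is the first thing I'd check, because copy number can change through childhood. My groups cover the same range, with similar spreads and means only 0.1 year apart. Even a steep trend of 10% per year would shift the comparison by about 1%. To create or cancel a 30% difference, I'd need an implausibly large age effect. Age may add some scatter within each group, but it won't meaningfully separate them.

I also wonder about blood composition, since platelets contribute mitochondrial DNA without any haemoglobin beta gene copies, and white cell types differ in their content. That would take a substantial, systematic difference in counts between groups, which I have no reason to assume in otherwise comparable boys. Both groups get the same freezing, and mixed plates keep run effects from following diagnosis.

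So I expect the autistic group's median to be about 1.3 times the neurotypical median. With efficient amplification, that corresponds to the mitochondrial signal appearing about 0.4 cycles earlier relative to haemoglobin beta. Individual values will overlap considerably. If variation between boys is roughly 30 to 40%, my observed ratio might land between about 1.1 and 1.5, and with around fifty per group I will probably detect the increase.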